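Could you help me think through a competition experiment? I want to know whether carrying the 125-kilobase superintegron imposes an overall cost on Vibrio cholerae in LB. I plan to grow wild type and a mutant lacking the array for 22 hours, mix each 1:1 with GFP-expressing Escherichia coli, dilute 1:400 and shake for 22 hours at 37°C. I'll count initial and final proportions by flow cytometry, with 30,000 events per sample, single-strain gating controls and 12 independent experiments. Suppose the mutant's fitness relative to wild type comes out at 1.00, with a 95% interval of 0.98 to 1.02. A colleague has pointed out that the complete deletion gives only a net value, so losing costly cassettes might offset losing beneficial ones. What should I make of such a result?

Your colleague is right that costs and benefits could offset each other, but you asked about the overall cost, and the net value is exactly that quantity. Even large opposing effects would leave your answer intact. They would matter only if you claimed that each cassette is neutral.

I would also ask whether the E. coli reference really cancels, since your Vibrio strains never meet. Debris or dim E. coli could be counted as Vibrio, but your gating controls should reveal this, and both mixtures share the same error. Vibrio can also kill E. coli through type VI secretion, but that needs sustained contact and should be slight in shaken broth. To mislead you, such an interaction would have to differ between your strains by just enough to hide a growth difference. That is unlikely, as they share a background, preculture and competitor, and the core secretion genes lie outside the array.

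I would take the result at face value: carrying the superintegron has no detectable net cost in LB at 37°C, with any cost or benefit bounded at about 2% over this growth cycle of roughly nine generations. Smaller effects, individual cassettes and other environments remain separate questions.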